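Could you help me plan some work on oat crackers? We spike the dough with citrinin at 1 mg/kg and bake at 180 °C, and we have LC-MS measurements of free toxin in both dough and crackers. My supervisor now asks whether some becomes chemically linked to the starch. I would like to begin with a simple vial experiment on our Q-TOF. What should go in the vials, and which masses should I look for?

Use soluble starch. The customary substitute, methyl glucoside, can use up citrinin yet reveal virtually no conjugates, misleading you into dismissing binding.

Dry 200 µg citrinin onto 100 mg starch and give it 60 minutes at 140 °C. Digest in 2 mL water with 100 µL thermostable α-amylase (95 °C, 30 minutes), then precipitate with acetonitrile.

Target citrinin plus sugar minus both H₂O and CO₂, at m/z 369.154, 531.207 and possibly 693.260, because the simple ester is scarcely visible. Supporting evidence is sparse, so include single-ingredient controls and check for fragment 207.102.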